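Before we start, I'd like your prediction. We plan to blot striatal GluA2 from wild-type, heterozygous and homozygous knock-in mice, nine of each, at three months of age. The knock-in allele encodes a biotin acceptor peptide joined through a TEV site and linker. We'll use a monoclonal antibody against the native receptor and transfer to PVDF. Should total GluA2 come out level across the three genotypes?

Across your series, the share of molecules carrying a modification rises along with the variable you're testing. If modified molecules register less efficiently, signal will fall step by step while the total stays constant. That is especially persuasive because it resembles a dose response.

For this tag on GluA2, weaker detection is a known behaviour, though an unexplained one. Expect homozygotes to give a smeared, upward-shifted doublet that measures below wild type. I suspect heterozygotes will fall in between, but I can't give you a size for either gap. You could easily conclude that each tagged allele costs the mouse some receptor when it costs none.

Even a few kilodaltons of tag can make normal abundance look significantly reduced, so let protease-treated samples decide. Keep SDS, heat and cysteine-alkylating inhibitors out of the extraction. Take two aliquots from every mouse, add TEV to one, and incubate both identically. Digest until tag signal has left the receptor and the knock-in material forms one band near the wild-type position. The wild-type pairs will tell you whether the enzyme itself affects the signal.

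Run treated and mock aliquots together, measure the entire band region including any smear, and normalize to loading. Express each knock-in group relative to wild type under the same treatment. A trend due to detection should flatten after cleavage, and it is those cleaved values that estimate total GluA2.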